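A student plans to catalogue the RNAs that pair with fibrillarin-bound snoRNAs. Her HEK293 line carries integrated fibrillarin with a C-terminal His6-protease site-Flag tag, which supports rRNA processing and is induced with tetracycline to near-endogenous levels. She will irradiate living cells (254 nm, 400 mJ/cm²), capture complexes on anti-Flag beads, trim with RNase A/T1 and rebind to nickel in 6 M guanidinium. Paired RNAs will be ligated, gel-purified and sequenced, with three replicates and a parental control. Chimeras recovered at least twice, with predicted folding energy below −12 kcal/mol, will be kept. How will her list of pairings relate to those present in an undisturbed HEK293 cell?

Her cells differ from undisturbed ones in carrying tagged fibrillarin and being irradiated. Neither should change much: the protein is functional and near its normal level, and a brief exposure followed by immediate chilling and harvest leaves little time for nucleolar reorganisation.

A more substantial difference is that UV mainly fixes protein to RNA, while the two RNA strands are not joined until ligation. A snoRNA could therefore lose its partner or acquire another after lysis. The parental control cannot cancel this, because it has no captured fibrillarin-bound snoRNAs to make such chimeras. For new pairings to dominate, though, they would have to outcompete partners already held in place, despite dilution, trimming and two purifications that remove most free RNA. That is unlikely for the strongly supported interactions, but quite plausible for rare chimeras with abundant RNAs. Two reads and a favourable folding energy do not exclude these, particularly if the reads are PCR copies. Mixing in lysate from a distant species before capture would let her estimate this background.

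Recovery is also unequal between pairings. Each must lie near a crosslink, survive the nucleases and guanidinium, and retain ligatable ends and mappable arms. Her thresholds then favour abundant, stable duplexes and discard short, AU-rich or fleeting ones. These biases could easily change relative counts many-fold, and they recur in every replicate. They limit completeness and ranking without making the recovered pairs false.

She should expect a partial, biased sample of pairings that largely do occur in HEK293 cells, dominated by box C/D snoRNAs with rRNA and pre-rRNA, with a less reliable tail of rare candidates. Recovery of known methylation guides at their correct sites will show how sensitive it is. Absence will not rule out a pairing, counts will not measure occupancy, and novel pairs will need independent support, especially before she claims they direct methylation.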